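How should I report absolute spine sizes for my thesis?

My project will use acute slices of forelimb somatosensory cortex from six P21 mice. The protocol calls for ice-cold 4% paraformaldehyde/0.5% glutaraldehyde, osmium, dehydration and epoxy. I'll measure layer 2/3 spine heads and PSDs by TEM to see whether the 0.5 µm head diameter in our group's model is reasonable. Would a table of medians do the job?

It might, but try one quick calculation first. Your protocol produces heads about a fifth narrower than you'd get by high-pressure freezing, while PSD length doesn't measurably change. You could end up rejecting a diameter that frozen tissue would support.

Make a second copy of your data with head length and diameter multiplied by 1.22 and volume by 1.81. Don't touch the PSD column, or you'll oversize the synapses. Bear in mind that 1.81 comes from cubing, which assumes all directions scale alike and magnifies errors. Is your verdict on 0.5 µm the same in both copies? Then submit the raw table and you're done.

If the verdict changes, don't just adopt those factors, because the outcome isn't the same in every lab. Check it at your own bench:

1. Dissect tissue from several mice in medium you've confirmed is isotonic. Get half into fixative and half into the high-pressure freezer within minutes, then freeze-substitute the frozen portion.

2. Have someone hide the labels, and measure a few hundred head cross-sectional areas and PSD lengths from each portion.

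3. Compute frozen median over fixed median, mouse by mouse. Don't be reassured by overlapping histograms, which you'll see even with a real shift.

4. Ratios bunched at 1 mean you keep your raw numbers, and ambiguous ratios mean more mice. Move on only for a consistent shift bigger than the scatter.

5. Try a range of multipliers on the fixed head areas, and pick the value k with the smallest χ² against the frozen distribution. Your length and diameter factor is √k, and your volume factor is that cubed. PSDs get their own factor only if their lengths shifted.

None of this tells you the living size. Chemical processing could shrink heads, or it could undo dissection swelling that freezing retains. Nor is the adjustment proven to make a model more accurate.

For a verdict that depends on scaling, print raw and calibrated columns side by side. If you can't calibrate, use ×1.22 diameters and ×1.81 volumes for the second column.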